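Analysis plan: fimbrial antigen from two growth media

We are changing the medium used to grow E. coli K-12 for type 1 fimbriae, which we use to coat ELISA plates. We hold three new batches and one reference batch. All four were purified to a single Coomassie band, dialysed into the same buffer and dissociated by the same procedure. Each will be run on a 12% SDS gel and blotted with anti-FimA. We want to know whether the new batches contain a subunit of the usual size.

Compare each new batch directly with the purified reference, loading equal amounts of protein in neighbouring lanes. Use the same sample buffer, volume and heating throughout. Put the reference on both sides of the new batches to reveal uneven running, and include a ladder.

A pure reference can mislead when the test sample is whole-cell lysate, because lysate can slow a small subunit and lift its band above the identical purified protein. In that case, the reference should be mixed into lysate lacking the target. Here, all four batches are purified and share a buffer. No lane contains lysate, so the ordinary comparison is valid and needs no spiked lane.

A batch will pass if its antibody-reactive band lies near the expected mass and aligns with the reference, within the variation seen between repeat reference lanes. A displaced band or doublet will prompt a repeat run. If it persists, we will investigate a real difference, such as degradation or altered processing, before using that batch to coat plates.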